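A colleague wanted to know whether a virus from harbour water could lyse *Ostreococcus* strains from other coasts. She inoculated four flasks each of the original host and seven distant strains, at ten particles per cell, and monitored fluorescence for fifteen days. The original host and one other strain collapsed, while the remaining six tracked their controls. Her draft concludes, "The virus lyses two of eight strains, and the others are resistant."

The data support only the statement that two strains lysed in liquid. Any of the other six might clear in soft agarose, where lysis of weakly susceptible hosts is often detected despite healthy-looking flasks. A generous dose and a long wait do not remove that possibility, and four replicates all share the same limitation.

She should retest all eight strains both ways, since plates occasionally miss lysis too. Using common starters, lysate, lighting and temperature, she should repeat the flasks and embed exponential-phase cells in medium with 0.15% agarose. Each lawn needs two 3 µl drops of lysate, with clearing read after a week as strong, small or turbid, or absent.

Any mismatch needs a dilution series, because individual plaques distinguish propagation from clearing by concentrated lysate alone. She should also measure production as ln(final/initial virus concentration), checking increases by titration on the original host against a cell-free control.

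The revision should give each format and production separately, identify reproducible mismatches as assay-dependent, and replace "resistant" with "no detected lysis" where both tests are negative.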